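A pharmacologist might reasonably expect a published inhibitor dose to work in another mammalian cell line. However, the concentration of BAY 87-2243 that shuts down respiration in human cancer cells falls well short in mouse melanoma cells. A species difference where the drug binds may be responsible.

Diagnostic laboratories make a comparable transfer when they apply one antibiotic disc threshold across the staphylococci. Some resistant isolates of *S. pettenkoferi* are called treatable, probably because the species starts from exceptionally broad zones of inhibition. Both standards preserve the typical values of the group that defined them.

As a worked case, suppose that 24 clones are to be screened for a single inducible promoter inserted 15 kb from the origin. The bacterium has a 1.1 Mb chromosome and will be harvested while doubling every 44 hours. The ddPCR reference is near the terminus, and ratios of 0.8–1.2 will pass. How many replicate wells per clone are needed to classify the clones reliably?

Replicate planning begins from an expected value, and this window is centered on one that presumes the rapid DNA synthesis of other species. Such presumptions understate how different a new organism can be. The window corresponds to the disc threshold, although here the error rejects good candidates. Replication probably occupies a large part of the cycle, enriching the promoter over the reference. Additional wells would only make the wrong rejection more confident.

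A long doubling time is no protection, since a correct clone can read 1.3–1.7. That range is too thinly supported to become a replacement window. First adopt a single-copy reference within 10 kb, outside the homology arms and absent from the vector. Next, grow replicate wild-type cultures to the intended harvest stage, and measure neighbor/terminus for positional bias and native-site/neighbor for the baseline, provisionally 1.0–1.2. Use the scatter of that baseline, at the template amount planned for the screen, to choose the acceptance limits and the number of replicates.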